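Subtracting urine from fluid drunk is supposed to reveal how much water an athlete keeps. But the remainder also includes water headed out through the bowel. Rich milk drinks can increase that loss, and so look more hydrating than they are.

Environmental chemists judge how much polymer microbes consume by watching dissolved carbon disappear. Some can vanish without being metabolised, probably because fragments adhere to sludge or glassware. Each method sweeps a second process into its answer, and repetition merely makes the inflated answer more precise.

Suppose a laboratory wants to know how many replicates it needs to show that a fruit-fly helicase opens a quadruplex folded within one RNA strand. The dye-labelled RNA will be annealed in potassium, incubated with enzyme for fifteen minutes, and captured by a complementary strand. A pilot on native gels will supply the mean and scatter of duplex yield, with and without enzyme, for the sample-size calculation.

That calculation treats a pooled outcome as the effect of interest, so any additional contributor makes the effect seem larger. Duplex is the counterpart of vanished carbon, and the extra route is the opening of quadruplexes assembled from several strands. These can furnish all the duplex while the single-strand fold survives. Whether the fly enzyme behaves this way needs checking, but if so, a few replicates could convincingly support the wrong claim.

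Base the pilot on disappearance of the intramolecular band. It usually runs fastest, with duplex next and the multistrand form last, an order to check with a duplex marker and RNA annealed separately in potassium and lithium. Record each as a fraction of the entire lane, including at time zero. Calculate 1 − m(t)/m(0) for the intramolecular fraction m, and use the scatter in that quantity to choose enough replicates to detect the smallest worthwhile increase over trap alone.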